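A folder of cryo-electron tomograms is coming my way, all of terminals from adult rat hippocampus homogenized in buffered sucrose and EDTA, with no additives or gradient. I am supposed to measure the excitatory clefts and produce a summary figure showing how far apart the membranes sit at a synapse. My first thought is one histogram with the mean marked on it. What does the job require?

One histogram would blend two populations. With this sort of preparation, terminals that keep only an open postsynaptic patch have clefts of roughly 40 nm, some 30% above intact synapses in newborn-rat cultures. Terminals whose postsynaptic side is sealed lie close to the cultured figure. Since only about a fifth are likely to be sealed, the open ones would dominate my mean.

My first pass through the folder should therefore involve no ruler. I will follow each postsynaptic membrane through the volume and record whether it closes. A well-preserved postsynaptic density does not vouch for the spacing.

On the second pass I will measure between bilayer centers, taking about ten terminals of each class per preparation, from three preparations if the folder allows. A recurring excess of several nanometers in the open class means I should not offer its width as native. To make that claim even for the sealed class, I would need matching values from intact synapses measured my way.

The figure will have two distributions, each with its own mean, under the heading "Cleft width in isolated terminals."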